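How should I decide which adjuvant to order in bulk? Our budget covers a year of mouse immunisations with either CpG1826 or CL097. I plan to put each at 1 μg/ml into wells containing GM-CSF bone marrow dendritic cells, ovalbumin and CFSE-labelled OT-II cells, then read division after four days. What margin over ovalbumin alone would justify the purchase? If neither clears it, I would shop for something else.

No margin in that assay should decide the order. Both compounds suppress proliferation in these co-cultures, so expect almost no division with ovalbumin protein. You would end up rejecting CpG1826, which boosts T cell expansion in mice.

Spend a little on an animal pilot first. Give OT-II recipients 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant, with no inhibitors, and include a group without agonist. Count splenic OT-II cells on day eleven, since day-four lymph node proliferation won't separate your candidates. Expect CpG to lead under this regimen, though another could rank them differently.

To make the plate informative, run every condition with solvent, 40 μM L-NMMA to inhibit nitric oxide synthase, 10 μM indomethacin to inhibit cyclooxygenase, and both drugs. Compare against ovalbumin alone under the same treatment, as that baseline rises too, and report all four arms. The combination recovers the most division. Whether both pathways need blocking or the L-NMMA dose is just too low remains open. Even rescued wells may misrank adjuvants, so place your order on the spleen counts.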